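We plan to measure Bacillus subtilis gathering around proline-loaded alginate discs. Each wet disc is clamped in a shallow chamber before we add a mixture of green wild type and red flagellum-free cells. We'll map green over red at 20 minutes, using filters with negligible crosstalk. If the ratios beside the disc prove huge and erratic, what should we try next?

Bleed-through would be most people's first suspect, but your filters take care of that. I'd look at the reliance on passive cells to fill the space beside a surface that was wet before they arrived. Filling can leave the liquid at such a surface unexchanged, and Brownian motion is a very slow way of populating it.

If that applies here, green cells swim in within seconds while red ones stay outside. Your denominator is then mostly camera background, giving inflated, unstable ratios that longer exposures won't cure.

Non-swimming E. coli can leave a nearly empty band beside agarose, probably in this way. For Bacillus and alginate it's only a suspicion, so test it. Load the mixture around a buffer-only disc and view each channel separately, straight away, in strips of 10 µm or less from the true gel edge. A loading gap should show as red rising from almost nothing to a plateau, with green cells inside the gap. Inert cell-sized beads should stay out as well.

If you see that, replace the red strain with a swimming mutant lacking the proline receptor, and include wild type around buffer discs. Image all at 20 minutes, normalise each channel to its far plateau, and calculate ratios only in strips with enough cells of both colours.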